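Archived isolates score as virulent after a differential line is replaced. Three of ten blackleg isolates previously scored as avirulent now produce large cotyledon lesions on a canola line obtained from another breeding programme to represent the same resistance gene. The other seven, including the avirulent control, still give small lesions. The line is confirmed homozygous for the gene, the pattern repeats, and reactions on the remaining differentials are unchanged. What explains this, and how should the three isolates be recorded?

Most likely the new line's genetic background weakens the gene's response, so that some avirulent isolates produce large lesions. The mechanism is unclear, but the effect varies by isolate, so neither homozygosity nor small lesions with your control rules it out.

For now, record the three as "small lesions on the original line, large on the replacement, Avr status unresolved", with both seed sources and lots. Keep the original scores, exclude these calls from allele frequencies and do not report resistance breakdown.

To settle it, inoculate both lines alongside one that expresses the same resistance strongly, ideally a Topas introgression line, and its susceptible parent. Westar-derived lines can respond weakly, so are a poor choice here. Use about 12 seedlings per combination, include a virulent and several avirulent controls, and score at 10 and 14 days. Repeat any isolate that fails to exceed about 8 out of 9 on the parent by day 14. Then work through these explanations in order:

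1. The new line has a weak background, or possibly a different allele. Suspect this if the independent line resists the three. Early restriction followed by collapse, or mixed small and large lesions, on the replacement also suggests weak resistance. If the independent line is clearly resistant, retain the avirulent calls, note the exception and adopt that line.

2. The old line has a second, unrecognised gene that stopped three isolates virulent on the named one. This is strongly supported if only the old line resists them and disease on the independent line approaches that on its parent.

3. The cultures changed or were mixed up in storage. This is less likely with their other reactions unchanged, but would show as large lesions on the old line too. Recover the earliest stocks, single-spore them and retest.

If the corresponding avirulence gene has been cloned, sequence it in all ten as well, which is also a useful fallback if the old seed is gone. A deletion or known virulence allele confined to the three supports recoding them as virulent, with a dated explanation. For Rlm3 or Rlm9, also check AvrLm4-7, which masks recognition.

If an extra gene is confirmed, revisit other avirulent calls made on the old line, because past surveys may have underestimated virulence.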